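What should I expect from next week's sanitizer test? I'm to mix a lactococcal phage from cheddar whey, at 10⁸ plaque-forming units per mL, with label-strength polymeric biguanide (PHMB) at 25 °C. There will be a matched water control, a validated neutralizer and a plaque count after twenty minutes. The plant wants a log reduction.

Spontaneous loss of titer needn't trouble me, since the water control accounts for it. But I'll be taking each object on a plate for one unit, and numbers come out low wherever units combine unseen. Sequencers meet a logical cousin of this when two DNA inserts and two vector copies join in one circle, which short reads present as a single ordinary clone.

For me, ten phages joined would give one plaque and a spurious log of kill. PHMB is known to be capable of clumping intact phages, whatever the neutralizer's credentials. I should therefore expect a possibly flattering, unstable figure, though the evidence is too thin to say by how much.

I'll add samples before dosing and at 2, 10 and 30 minutes, and titer successive tenfold dilutions separately, in three trials. Recurring rebounds or mismatched dilutions will mean reporting suspected aggregation with no kill figure. Smooth results I'll describe only as a reduction in plaque-forming units.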